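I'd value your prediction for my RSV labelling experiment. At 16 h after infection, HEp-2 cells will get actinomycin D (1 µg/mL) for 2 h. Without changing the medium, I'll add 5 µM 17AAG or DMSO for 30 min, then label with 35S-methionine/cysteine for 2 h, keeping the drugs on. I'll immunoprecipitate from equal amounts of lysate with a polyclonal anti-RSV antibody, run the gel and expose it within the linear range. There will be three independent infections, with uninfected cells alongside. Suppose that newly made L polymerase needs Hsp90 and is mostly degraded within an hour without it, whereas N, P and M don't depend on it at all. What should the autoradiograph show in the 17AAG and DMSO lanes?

L makes the viral mRNAs, so my first thought is that losing it could dim every viral band and hide the selectivity. But you've supposed that it's newly made L that needs Hsp90. By 16 h the cells hold plenty of mature polymerase and viral mRNA, and actinomycin D doesn't stop RSV transcription. Losing just 2.5 h of new L should therefore make little difference to translation of the other proteins.

In the DMSO lanes I'd expect strong N, P and M bands at roughly 43, 33 and 28 kDa, and a much fainter L band near 250 kDa. With 17AAG, N, P and M should look about the same, while L drops sharply. It needn't vanish, because molecules made late in the labelling won't have been degraded yet. A half-life of 20 to 30 minutes would leave roughly a quarter to a third of the control signal.

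The uninfected lanes should lack these bands, and the L-to-N ratio should fall with 17AAG in all three infections.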